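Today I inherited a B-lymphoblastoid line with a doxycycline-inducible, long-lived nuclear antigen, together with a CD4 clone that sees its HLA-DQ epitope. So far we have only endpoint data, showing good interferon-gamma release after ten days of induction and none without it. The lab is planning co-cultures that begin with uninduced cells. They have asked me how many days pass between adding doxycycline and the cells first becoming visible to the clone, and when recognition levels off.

A stable nuclear antigen feeds class II slowly as the protein builds up, so an induction curve can lag by days. That would be a problem if I were being asked how fast cells already presenting the epitope replenish it. For that question I would clear their surface with pH 3.1 citrate/phosphate for 20 minutes on ice and watch recovery.

These co-cultures begin with uninduced cells, though, and the requested interval starts when doxycycline goes in. The accumulation time belongs in the answer. A plain induction time course measures exactly what the lab needs.

1. I will split one uninduced culture and stagger doxycycline additions so that, on a common harvest day, the flasks have had 0, 0.5, 1, 1.5, 2, 3, 5, 7, 10 and 14 days of exposure. I will use the dose planned for the co-cultures, refresh it regularly and keep cell densities similar.
2. At harvest I will count the cells and check viability.
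3. I will fix them for 10 minutes in 1% paraformaldehyde, quench for 10 minutes in 0.2 M glycine and wash thoroughly. Otherwise, presentation would keep developing overnight and blur the timing.
4. I will plate replicate wells, initially with 100,000 targets and 2,000 T cells, and read interferon-gamma at 18 hours. Antigen-negative cells will set the background, and the uninduced flask will reveal any promoter leak.
5. I will include a peptide titration to make sure that a plateau does not simply reflect a saturated clone, reducing target numbers if necessary.
6. I will subtract background and plot the response against induction time, then repeat with a fresh culture.

I will report the first time reproducibly above the uninduced control and the time at which the curve flattens, labelling both as times from doxycycline addition.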